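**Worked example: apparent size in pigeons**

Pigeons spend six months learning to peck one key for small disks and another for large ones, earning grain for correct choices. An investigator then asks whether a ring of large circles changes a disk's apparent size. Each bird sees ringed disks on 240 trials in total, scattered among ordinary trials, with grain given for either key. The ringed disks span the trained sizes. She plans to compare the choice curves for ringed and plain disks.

A hasty verdict would wrongly dismiss her estimate as shrunken by six months of rewards. Such shrinkage occurs when animals meet a biasing context over thousands of trials and can earn more by offsetting it. Even free rewards on ambiguous stimuli leave that incentive, because errors on the scored stimuli fall mainly on one side. Those experiments need a reward boundary that tracks a running estimate of perceptual bias, separated from decision bias.

These birds, however, see the ring only 240 times, and neither answer ever pays better in its presence. Their long training involved plain disks alone. Nothing has taught them to counteract the ring, so the ordinary analysis is appropriate.

For each bird, fit cumulative normal curves, allowing for lapses, to the proportion of "large" choices against diameter. Use plain and ringed trials from the same sessions, so that a common key preference cancels. Subtract the plain curve's midpoint from the ringed curve's midpoint, and bootstrap a confidence interval. A positive difference indicates that the ring makes disks look smaller.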